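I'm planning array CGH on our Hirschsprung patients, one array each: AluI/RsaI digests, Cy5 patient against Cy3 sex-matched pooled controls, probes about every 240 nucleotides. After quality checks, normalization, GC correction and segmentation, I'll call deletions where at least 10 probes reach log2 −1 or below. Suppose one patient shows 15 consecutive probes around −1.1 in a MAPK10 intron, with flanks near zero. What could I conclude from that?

You could conclude that this patient very probably carries a heterozygous deletion of roughly 3.5 kb in that MAPK10 intron.

One copy against two gives a log2 ratio of −1, so −1.1 is about right, whereas losing both copies would usually drive the signal far lower. Fifteen probes at 240-nucleotide spacing give the approximate size, and each breakpoint should lie between the last low probe and the first normal one.

I do wonder about the digest, since a variant that creates or destroys an AluI or RsaI site can change a probe's signal without any change in copy number. But both enzymes cut frequently, leaving fragments of a few hundred bases or less, so such a variant would affect perhaps one or two probes. Your run spans many separate fragments, which would all have to lose half their signal together. That isn't a credible alternative, and an abrupt drop with flat flanks after GC correction is just what a real deletion looks like, even on one array.

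So I'd call it, and use PCR across the junction to confirm it and define the ends. Whether it contributes to Hirschsprung disease is a separate question that one intronic deletion can't answer. For that, I'd look at its frequency in population controls, whether it was inherited, and whether it removes a likely regulatory element.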